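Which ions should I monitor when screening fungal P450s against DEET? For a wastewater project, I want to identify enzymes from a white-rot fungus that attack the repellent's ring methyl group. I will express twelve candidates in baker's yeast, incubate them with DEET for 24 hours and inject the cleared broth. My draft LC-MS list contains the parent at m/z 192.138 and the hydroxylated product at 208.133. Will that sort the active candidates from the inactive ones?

Add the carboxylic acid at m/z 222.112, which is the parent plus 29.974, and the aldehyde at 206.118. Hydroxylating that methyl group creates a primary alcohol, and after a long feeding such an alcohol can be a poor guide to activity.

Pinoxaden is the example to remember. Wheat converts it to an alcohol, yet yeast expressing active grass CYP81s gives the acid after a day, with no alcohol detectable in the broth. Presumably the P450 or the host carries the oxidation onward. Your fungal enzymes may well leave plenty of DEET alcohol, so retain 208.133 and find out.

Take samples at around 3 and 24 hours from every strain and from an empty-vector control. Score P450-dependent acid as a hit even when it appears alone. Confirm it with a standard or its fragments, since accurate mass does not locate the oxidation.

Whole cells also miss some activities that microsomes reveal, and the reverse is true too. Run your screen with all four ions, then put the negatives through microsomes at a matched DEET concentration before crossing them off.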